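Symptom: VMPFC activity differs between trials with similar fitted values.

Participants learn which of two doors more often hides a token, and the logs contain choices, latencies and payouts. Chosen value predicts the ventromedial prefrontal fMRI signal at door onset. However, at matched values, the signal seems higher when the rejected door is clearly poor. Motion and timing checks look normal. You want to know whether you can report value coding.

Each choice produces both an expected payoff and a feeling of being right, and the two rise together. VMPFC may be following that unrecorded confidence, with value receiving the credit.

To find out, scan with a 50–100% confidence rating after every choice, before the door opens. Standardise ratings and chosen values to z-scores within participant and run. Enter both as door-onset modulators in the same GLM, disable orthogonalisation, and test and compare their coefficients. Report value coding beyond confidence only if value holds up. Describe the existing scans as compatible with either account.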